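Some entries in a catalogue of unstable yeast RNAs fail to accumulate when the enzyme that should destroy them is removed. They may be misclassified. I read that these few give the averaged DNA-packaging profile a dip that confirmed members lack.

I also read about biofilm wells, where stain from the surface ring and the bottom is measured together. Oxygen-free respiration can boost mainly the bottom, and a thick ring buries that response. Neither pooled reading says who contributed what.

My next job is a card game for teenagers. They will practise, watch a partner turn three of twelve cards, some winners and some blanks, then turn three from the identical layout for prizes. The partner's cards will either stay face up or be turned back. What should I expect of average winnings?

I'm pooling possibly unlike players too, so a steep drop in several could read as a shallow drop in all. Any who switch tactics would be my doubtful entries, and the others my diluting ring. I suspect lower winnings with cards turned back, which I might wrongly put down entirely to memory.

Among adults searching grids, hiding a demonstration can make a minority copy it completely, failures included, despite practice and good comprehension. The reason is unknown, and teenagers may differ. I'll therefore classify each player first, counting as copiers those who repeat all three cards on at least half the rounds containing a demonstrated blank. Then I'll compare winnings with and without them.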